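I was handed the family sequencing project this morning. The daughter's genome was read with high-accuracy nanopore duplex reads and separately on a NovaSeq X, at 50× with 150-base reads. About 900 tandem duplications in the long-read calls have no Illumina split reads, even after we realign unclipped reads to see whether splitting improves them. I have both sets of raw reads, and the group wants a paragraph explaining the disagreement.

I could write that identical copies leave no new junction, but a distinctive junction that Illumina read badly would look just as empty. In human data, I should expect roughly three quarters of unsupported duplications to be distinguishable. That may shift on our instrument, so I need measurements.

First come trustworthy alleles, since nanopore consensus errors would fake both novelty and poor sequencing. For variants at least 4 kb apart, I'll assemble allele-separated reads with 2 kb flanks. Each needs one event of the expected size, three or more closely matching spanning reads, and no residual variants.

Then I'll align every 150-base breakpoint-crossing window to the local reference, with and without just the duplication. The fraction scoring better with it is the expected support. Below 0.3, the junction is uninformative.

I also have to map our Illumina reads to these alleles and count flawless crossings, because ordinary depth includes noisy reads and other copies. Expected support of at least 0.5 with under five such reads suggests poor sequencing, provided our supported duplications get far more. My paragraph will report the fractions with either problem, both or neither.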